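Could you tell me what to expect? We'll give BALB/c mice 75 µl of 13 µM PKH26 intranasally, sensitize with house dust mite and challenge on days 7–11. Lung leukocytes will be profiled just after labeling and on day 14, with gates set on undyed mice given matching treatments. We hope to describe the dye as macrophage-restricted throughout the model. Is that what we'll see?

Most people would worry about autofluorescence in inflamed lungs, but your matched undyed mice account for that. I'm more interested in the two-week gap between measurements. Living systems replace their contents, so a signal can build and drain away within such a gap. Non-growing yeast fed only isotope-labeled formate gain label in their metabolites and later lose much of it, probably as starvation releases older carbon. A late sample hides how much was there.

In your mice, the pool that fills and empties is labeled dendritic cells. They can appear during the challenge week, possibly through engulfment of labeled cells, while monocytes, eosinophils and neutrophils remain negative. You may well get two clean profiles and still be wrong about "throughout".

Add labeled, allergen-exposed mice on day 8 and ideally day 11 or 12, three or four each time, alongside saline controls. Those days are sensible guesses, as the peak isn't established. Identify dendritic cells by low CD68, or with CD64 and MerTK, and record both labeled counts and fractions because their numbers can fall. Expect roughly four-fifths of interstitial as well as alveolar macrophages to be labeled initially, and measure each as its own baseline.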